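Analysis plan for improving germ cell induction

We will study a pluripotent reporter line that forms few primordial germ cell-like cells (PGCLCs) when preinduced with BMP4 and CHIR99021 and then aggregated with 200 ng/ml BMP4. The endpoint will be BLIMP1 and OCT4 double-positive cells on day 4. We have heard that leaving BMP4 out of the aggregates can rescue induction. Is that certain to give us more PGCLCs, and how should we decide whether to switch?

Expected benefit. Omission is the first change to try, but it is not certain to work. It raises the PGCLC percentage in one northern white rhinoceros induced pluripotent line, while a benefit in other lines or in absolute cell numbers has not been established.

Design. Each preinduced batch will be divided among zero, intermediate and 200 ng/ml aggregate BMP4, with all other components fixed. Retaining the usual dose lets us judge the change within a batch. No BMP inhibitor will replace omission.

Gating. Undifferentiated cells will define the BLIMP1 threshold, and reporter-free cells will define the OCT4 threshold. The zero arm will never supply background, because it may be the most strongly induced.

Outcomes. We will report the double-positive percentage and the yield, defined as positive fraction × live cells per aggregate.

Decision. If an arm with BMP4 performs best, we will retain its dose. If every arm is poor, we will reexamine preinduction and WNT inhibition. If zero performs best, we will confirm SOX17, TFAP2C and OCT4 staining, repeat the comparison, and switch.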